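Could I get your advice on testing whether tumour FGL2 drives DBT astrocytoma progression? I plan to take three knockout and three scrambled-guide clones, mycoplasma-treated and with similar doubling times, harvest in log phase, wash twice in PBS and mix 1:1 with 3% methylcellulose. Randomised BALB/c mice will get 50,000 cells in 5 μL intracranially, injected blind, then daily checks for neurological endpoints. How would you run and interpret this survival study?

Run it as planned, with roughly eight mice per clone and predefined endpoints scored blind. Plot survival for each clone and account for clone when comparing genotypes. Consistently longer survival across the knockouts would support tumour FGL2 driving progression.

Could the knockout mice simply receive fewer live cells? The clones grow similarly and are handled identically, so there is little reason to expect that. Even a twofold shortfall would cost only one tumour doubling, roughly a few days, and it would have to recur in all three knockouts. That is an implausible explanation for a substantial survival gain, which, given matched growth in culture, would point to a role for FGL2 within the host.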